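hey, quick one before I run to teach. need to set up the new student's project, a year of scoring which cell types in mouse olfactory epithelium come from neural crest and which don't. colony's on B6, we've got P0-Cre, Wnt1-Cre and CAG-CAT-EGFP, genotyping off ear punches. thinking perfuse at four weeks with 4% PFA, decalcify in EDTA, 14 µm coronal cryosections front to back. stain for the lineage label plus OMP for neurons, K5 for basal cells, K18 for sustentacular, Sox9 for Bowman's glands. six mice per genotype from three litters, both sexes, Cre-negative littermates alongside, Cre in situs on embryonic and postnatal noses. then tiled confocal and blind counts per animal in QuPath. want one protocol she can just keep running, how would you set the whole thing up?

For a cell to count as crest-derived, an ancestor must express Cre, the CAT cassette must be excised, the reporter must remain active at four weeks, and EGFP must survive processing. We want to interpret both green and dark cells, so every link matters.

Cre expression outside the crest could give false positives, particularly with P0-Cre. Comparing two drivers and running embryonic and postnatal in situs addresses that reasonably, although brief early expression could escape detection. Cre-negative littermates cover reporter leak and autofluorescence. Germline recombination should reveal itself as widespread labelling well outside crest territories.

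The dark cells are harder. CAG-CAT-EGFP is an inserted transgene, and CAG does not guarantee expression in every adult cell type. A recombined basal cell could be green while its neuronal descendants turn the reporter down, and we would wrongly assign them different origins. Labs have reported conflicting results on whether this reporter leaves those neurons dark. Both drivers share this reporter, so their agreement would simply repeat the error. Neither the in situs nor the negative littermates test this, and green ensheathing cells only prove that it works in ensheathing cells.

We could also lose soluble EGFP during processing, but fixation before cutting should retain it, and EDTA is gentle. Tightly packed neurons and sustentacular processes can appear to share signal, though confocal scoring of cell bodies should separate them.

I would keep your protocol, crossing each driver separately to the reporter and staining for GFP with your markers, and make one addition before routine scoring. We cross the reporter to a germline deleter and process offspring that inherit the excised allele identically at four weeks. Every cell should then be green, so the fraction detected in each cell type and region tells us where a negative means something. Populations that stay dark or patchy are reported as unresolved. I cannot say that this reporter will fail here, but I am confident that leaving it untested risks a year of mistaking silence for non-crest origin.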